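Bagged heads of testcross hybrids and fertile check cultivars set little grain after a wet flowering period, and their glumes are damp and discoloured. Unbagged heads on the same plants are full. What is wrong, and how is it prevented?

The bags have almost certainly trapped moisture, which hinders pollen shedding, kills pollen and encourages mould. Since fertile checks failed too and open heads are full, these counts say nothing about restoration. For the next round:

1. Use breathable, water-resistant pollination bags, avoiding plastic or paper that stays sodden. Enclose one dry head per bag, just before flowering.

2. Leave space above the head and support the bag on a stake, with the base closed against pollen but able to drain.

3. Inspect after rain and replace wet bags promptly, one at a time. In a persistently wet season, use an open-sided rain shelter or a greenhouse.

4. Remove bags once flowering has finished, usually after seven to ten days, and tag the heads.

5. Keep bagging fertile checks on each date, and reject that date's results if they set poorly.

Open a few failed florets to confirm. Undeveloped ovaries with matted anthers indicate failed pollination, while pink growth or chalky, shrivelled grains suggest Fusarium as well, in which case discard that grain.

If late tillers have yet to flower, bag them now for a provisional score. The full, unbagged hybrid heads cannot substitute, because neighbours may have pollinated them.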